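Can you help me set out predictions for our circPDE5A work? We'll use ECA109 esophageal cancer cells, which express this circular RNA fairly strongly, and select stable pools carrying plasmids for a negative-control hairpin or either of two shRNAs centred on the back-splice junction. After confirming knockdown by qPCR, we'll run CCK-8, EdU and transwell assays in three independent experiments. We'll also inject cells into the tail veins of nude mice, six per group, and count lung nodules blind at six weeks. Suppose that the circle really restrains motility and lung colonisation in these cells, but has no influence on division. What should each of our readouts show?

Both knockdown pools should migrate more and form more lung nodules than the control pool, while proliferating at the same rate.

Junction-spanning qPCR should show reduced circPDE5A with each hairpin. The CCK-8 curves should overlap within experimental variation, and the EdU-positive fractions should be similar. More knockdown cells should cross the transwell membrane, and probably Matrigel too if you include it. At six weeks, the knockdown groups should average more nodules, although tail-vein counts vary enough that individual mice may overlap with six per group. If one hairpin depletes the circle more, it will probably give the larger effect.

These predictions follow because the cells start with plenty of the circle, so depletion releases a real restraint. With division unchanged, extra cells beneath the membrane reflect movement, and extra nodules reflect more successful colonisation from the bloodstream.

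Could the hairpins also silence linear PDE5A, which shares the circle's exons? Efficient cleavage needs extensive pairing across the middle of the guide. A guide centred on the back-splice junction matches only about ten consecutive bases at either corresponding site in the linear message, so appreciable silencing is unlikely. A linear-specific primer pair in your planned qPCR should show essentially unchanged levels. Agreement between the two hairpins would support circPDE5A as a restraint on motility and lung colonisation that acts independently of proliferation.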